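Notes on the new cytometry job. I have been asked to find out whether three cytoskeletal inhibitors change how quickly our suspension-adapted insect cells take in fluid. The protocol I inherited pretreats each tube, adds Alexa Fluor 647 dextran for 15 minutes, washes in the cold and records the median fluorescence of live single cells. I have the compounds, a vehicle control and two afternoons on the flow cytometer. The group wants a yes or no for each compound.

What will that median represent? The cytometer sees whatever entered minus whatever left, and fluid can leave quickly. Drosophila S2R+ cells lose roughly 40% of a dextran load in five minutes. Latrunculin A slows that exit as well as entry, so it can cut entry by more than half and still look harmless after a long incubation. My compounds could do likewise, and counting more events would only make the wrong answer more precise.

The change that matters most is a 1-minute pulse. My plan is as follows.

1. I will give 1–2 mg/mL dextran for 60 seconds, timing each tube separately, then flood with ice-cold buffer and wash. Cells given dextran on ice will supply the background. If the signal is dim, I will adjust detection or add more dextran, keeping the time fixed.
2. I will add 3-, 5- and 10-minute tubes, staggered so that all see the compound for 30 minutes including the pulse.
3. I need exit measured by itself. I will load untreated cells for two hours, wash, and divide them into dextran-free medium with compound or vehicle. Samples at 0, 1, 2, 3 and 5 minutes will give the fraction remaining.
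4. The initial fractional loss per minute estimates the efflux constant k. My pulse should be under 0.2/k to stay within about 10% of true entry. Long loading also fills slow compartments and may understate k, so I will check that control uptake is roughly linear at 30, 60 and 90 seconds.
5. If I switch to FITC, I must neutralize fixed cells with 30 mM ammonium chloride, since acid quenching resembles loss.

Then I will plot treated over control against pulse length. An early deficit that fades, alongside slower efflux, means both directions are inhibited. The timings rest on limited work in one line, so my own curves will decide. No compound gets a "no" from 15 minutes alone.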